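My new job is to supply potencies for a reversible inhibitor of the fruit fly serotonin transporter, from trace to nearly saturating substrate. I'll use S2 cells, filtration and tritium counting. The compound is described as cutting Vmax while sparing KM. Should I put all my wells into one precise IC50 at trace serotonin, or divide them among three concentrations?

One number would have to describe both a waiting carrier and a working one. Feeding a carrier shifts its population toward the state it leaves most slowly, and any inhibitor drawn to that state benefits.

In the mammalian transporter, that state is inward-facing, and the benefit can be roughly threefold. I don't know whether the fly protein has the same slow step, so I can only suspect it. If it does, my precise IC50 might be much too high near saturation.

A spared KM can't establish constant potency, because weak residual uptake blurs the fit. I'll divide the wells among full curves at 0.05, 1 and 5 times control KM, on the same day, with matching preincubation and initial rates. Only if the ratio of the outer IC50 values sits tightly around 1 will I supply one number and call the compound noncompetitive.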